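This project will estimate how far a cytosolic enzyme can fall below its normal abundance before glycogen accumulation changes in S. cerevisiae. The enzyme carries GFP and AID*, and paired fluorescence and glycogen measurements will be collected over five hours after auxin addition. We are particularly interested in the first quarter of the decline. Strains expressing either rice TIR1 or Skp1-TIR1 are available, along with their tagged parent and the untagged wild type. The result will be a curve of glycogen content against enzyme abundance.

The primary analysis will use Skp1-TIR1, expressed at a moderate level. Plain TIR1 might seem the milder option, because fusing Skp1 should aid ligase assembly and improves depletion in fission yeast. In budding yeast, however, the plain receptor acts faster and can remove around a third of a target without auxin. Calling that starting point 100% would conceal the loss of the very range we want to examine. The fusion generally preserves it, and its depletion time of about three hours fits our window.

We will first calculate leak = 1 − F(receptor)/F(no receptor), using background-subtracted fluorescence from untreated cells and the tagged parent as the reference. We will also compare enzyme abundance and glycogen with the wild type, since the tag may shift either.

Early log cultures, including the parent, will then receive 1 mM of the auxin NAA. Abundance will be expressed relative to the treated parent at each time, to allow for effects of NAA on GFP.

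Because support for this receptor choice is limited to reporters, we will measure both strains and proceed with the least leaky one that depletes within five hours.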